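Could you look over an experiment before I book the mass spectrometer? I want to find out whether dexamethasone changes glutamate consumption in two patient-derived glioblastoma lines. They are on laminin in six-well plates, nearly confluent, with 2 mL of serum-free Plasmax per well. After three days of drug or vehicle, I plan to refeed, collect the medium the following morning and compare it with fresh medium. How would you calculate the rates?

Move most of your sampling to the morning you refeed. Each well receives only about 200 nmol of glutamate, at roughly 100 µM, and monolayers like yours can remove it within about 3 hours. Both arms could then sit near zero for 21 hours and show identical consumption, even if dexamethasone speeds clearance.

Collect at 0, 0.5, 1, 2, 3, 6 and 24 hours, using separate wells for each time and matching wells without cells. Run vehicle alone first, since not every lab sees such fast depletion.

Fit a line to the early, steady decline and correct it for cell-free changes. Multiply the fall in µM per hour by your 2 mL and divide by mg of cell protein. The result is uptake in nmol per hour per mg, which is what you should compare between arms.

You need several fitted points comfortably above the detection limit, and removing the last should hardly move the slope. Failing that, sample sooner or add more medium. An empty overnight sample tells you what you supplied and gives only a minimum rate.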